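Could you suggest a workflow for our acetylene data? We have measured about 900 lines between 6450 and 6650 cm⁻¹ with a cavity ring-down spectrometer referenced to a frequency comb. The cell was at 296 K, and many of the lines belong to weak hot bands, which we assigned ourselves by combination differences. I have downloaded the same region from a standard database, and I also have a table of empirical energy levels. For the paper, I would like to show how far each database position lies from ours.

Most people would first merge the two tables on full quantum numbers and subtract. However, a database line can carry the wrong P/Q/R letter while its position, intensity and lower state are sound. You would then subtract two different transitions. An error of one in upper J costs about 2BJ, where B is the rotational constant. For acetylene at J = 10, that exceeds 20 cm⁻¹, however good your comb is. I would proceed as follows.

1. Follow the database's reference codes to its parent list. Note which positions are empirical and which are purely calculated, and put incomplete assignments aside.

2. Identify each database line in the parent without using branch, upper J or upper parity. This is the essential step. Require an identical lower-state assignment, a wavenumber within 0.005 cm⁻¹ and an intensity within a factor of two, at the same temperature and isotopic abundance. Tighten and loosen these limits to see that pairs remain unique and stable.

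3. Now look at the upper labels, and tally agreements, disagreements and lines without a partner.

4. For each disagreement, add the wavenumber to the lower-state energy. Find which allowed level in your empirical table, with J′ = J″ − 1, J″ or J″ + 1, has that energy. This also works if you cannot get the parent. Store the corrected branch and e/f parity beside the originals, and read some raw records in case your parser is responsible.

5. Merge your measurements on the corrected labels with no wavenumber window, which would hide real discrepancies. Report relabellings, position differences and unmatched lines separately.

6. Plot absolute residuals on a logarithmic axis against wavenumber, before and after, marking strong and weak lines. Label errors should disappear from both. Calculated positions may remain poor and should stay out of empirical averages.

Widespread mislabelling is documented for only one isotopologue of another molecule in one release. If your tally is negligible, your direct merge is fine.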